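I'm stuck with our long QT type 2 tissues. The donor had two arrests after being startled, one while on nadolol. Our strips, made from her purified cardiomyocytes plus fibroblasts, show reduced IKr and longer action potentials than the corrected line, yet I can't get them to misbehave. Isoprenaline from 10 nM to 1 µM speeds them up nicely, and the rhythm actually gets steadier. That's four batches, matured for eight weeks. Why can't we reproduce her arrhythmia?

Most likely you're giving them the wrong trigger, and the right one may need nerves. Steady isoprenaline raises the rate and recruits IKs, shortening the action potential and protecting the tissue. A startle delivers an abrupt sympathetic surge at a slow rate, when calcium current rises before IKs catches up, and LQT2 torsades typically follows a pause.

1. The strips lack sympathetic nerves. KCNH2 variants can make these neurons hyperactive, though hers would need testing. Nerves release noradrenaline locally and unevenly, along with neuropeptide Y. Isoprenaline misses both the alpha-adrenergic and peptide effects, and nadolol blocks neither, which might explain her breakthrough arrest. Try a sudden application of 1 to 10 µM noradrenaline, with and without 100 nM neuropeptide Y, then repeat under nadolol. Even if that fails, fuse day 40 sympathetic organoids from her line to her strips for six weeks. Activate the neurons with 30 µM nicotine under 100 nM atropine to block cholinergic effects, and score beat interval variability over the first 30 seconds, with and without nadolol. Include neuron-free strips, and her neurons on corrected muscle to isolate their contribution.

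2. The stimulus is too gradual and the rate too high. Slow the strips with about 1 µM ivabradine (higher doses also block hERG), pace at 0.5 to 1 Hz, then switch rapidly to 100 nM isoprenaline. Record voltage throughout the first minute. Separately, try 2 Hz trains followed by 2 to 5 second pauses, watching the next beat for early afterdepolarizations.

3. The strips have too much repolarization reserve. Many media contain over 5 mM potassium, which supports IKr. Repeat in Tyrode's with 2.5 to 3 mM potassium and 0.5 mM magnesium, adding 10 to 30 nM E-4031 if needed.

4. The strips are too small and uniform. Coupling suppresses isolated afterdepolarizations, and there is little room for re-entry. If dissociated cells misbehave while strips don't, use single cells for triggers and large sheets for re-entry.

Innervated strips take about twelve weeks, so start the organoids now. Meanwhile, combine slow pacing, low potassium and a noradrenaline surge in one batch, then remove each in turn if events appear. Run the corrected line alongside throughout, aiming for conditions that leave it stable, and count afterdepolarizations or triggered beats as success. Also ask the clinic about potassium, QT-prolonging drugs and missed nadolol doses around her arrests.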